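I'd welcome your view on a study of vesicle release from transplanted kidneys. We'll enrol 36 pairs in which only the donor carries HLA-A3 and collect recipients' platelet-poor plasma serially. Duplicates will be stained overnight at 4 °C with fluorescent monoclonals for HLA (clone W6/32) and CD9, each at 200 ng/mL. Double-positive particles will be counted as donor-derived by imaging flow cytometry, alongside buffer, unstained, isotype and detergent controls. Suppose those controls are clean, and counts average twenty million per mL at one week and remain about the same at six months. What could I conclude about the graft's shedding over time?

I first ask what makes a particle light up in both channels. It needs CD9 and the epitope recognised by W6/32. That epitope is shared by assembled HLA-A, HLA-B and HLA-C molecules, so the antibody is a general class I stain. With an A3-specific antibody, I would wonder about cross-reaction with a few related recipient alleles. Here, binding to every recipient's own HLA is the antibody's normal behaviour, and the A3 mismatch is never used.

What else in the plasma carries both markers? Recipient platelets, leukocytes and endothelium all release vesicles bearing CD9 and class I, and making plasma platelet-poor leaves those small vesicles behind. For the count to follow the graft, these sources would have to be minor beside a single kidney. I expect the reverse, with recipient vesicles making up most of the signal.

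Would the controls warn me? Buffer, unstained and isotype controls address background and nonspecific binding, while detergent shows that the particles have membranes. Recipient vesicles are real membrane particles, specifically stained, so they pass all of these. If the graft released nothing, I could still see twenty million per mL at both visits with clean controls. If it supplied, for illustration, 5% of the early count, its complete disappearance would only take twenty million to nineteen.

I could therefore conclude nothing about graft shedding, including whether donor vesicles are present at all. The result shows only that total CD9-positive, class I-positive vesicles are similarly abundant at the two times. I would replace W6/32 with an HLA-A3-specific monoclonal such as GAP.A3, establish its detection limit by mixing A3-positive into A3-negative plasma, and use each recipient's pre-transplant plasma to check cross-reactivity. Those counts would track circulating donor vesicles, reflecting the balance of shedding and clearance.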